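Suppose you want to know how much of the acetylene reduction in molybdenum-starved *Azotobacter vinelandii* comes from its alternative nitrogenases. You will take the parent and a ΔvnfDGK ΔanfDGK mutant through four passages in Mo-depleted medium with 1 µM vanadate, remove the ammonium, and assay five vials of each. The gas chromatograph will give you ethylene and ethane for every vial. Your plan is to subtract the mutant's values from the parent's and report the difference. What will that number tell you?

Those peaks come from whichever nitrogenase each strain has built, and these two strains build different ones. The starved parent contains little NifDK, while the starved mutant accumulates plenty. Although NifDK normally needs molybdenum, that mutant makes ethylene about as fast as its parent, with the same share of ethane, somewhat under one percent. Your subtraction will therefore land near zero, however hard the parent's alternative enzymes are working. Notice, too, that ethane can appear with no Vnf or Anf nitrogenase in the cell. Perhaps NifDK picks up the vanadium cofactor, but that is only a possibility.

So set up four conditions: each strain with and without 1 µM Mo, keeping vanadate throughout. Add cell-free blanks, and a ΔnifDK culture to show what the alternative enzymes do alone. With Mo, expect roughly eight times the ethylene from mutant and parent, and no detectable ethane.

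Then look at the depleted pair. The mutant qualifies as a negative control only if it matches the cell-free blanks while the parent is active. Otherwise, drop the subtraction and report each strain separately.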